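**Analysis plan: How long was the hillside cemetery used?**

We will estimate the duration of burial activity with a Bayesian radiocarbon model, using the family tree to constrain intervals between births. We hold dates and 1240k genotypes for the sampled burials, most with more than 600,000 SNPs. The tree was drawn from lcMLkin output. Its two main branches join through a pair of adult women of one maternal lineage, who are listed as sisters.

Verify the link between these women, and every similarly ambiguous first-degree link, before fitting any dates. Even at this coverage, lcMLkin can overestimate the unshared genome fraction, k0, and present a mother and daughter as sisters. How commonly it does so is unmeasured, but here it would shift a whole branch by a generation, and broad radiocarbon ranges could conceal the mistake.

1. Run ancIBD after imputing each genome separately with GLIMPSE. Chart how many segments exceed 12 cM against their total length. Expect a few segments covering almost everything for mother and daughter, or more segments covering roughly three quarters for sisters.

2. Trace the pseudo-haploid mismatch rate p across each chromosome, taking b from unrelated burials. Enlarge 1 Mb windows of n SNPs until sqrt(p(1−p)/n) is much smaller than 0.25b. Sisters switch among b, 0.75b and 0.5b, while mother and daughter remain around 0.75b.

3. Adopt the relationship that both checks support, using other relatives to identify any parent. Where type or direction stays uncertain, fit each permissible tree and report every resulting duration.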